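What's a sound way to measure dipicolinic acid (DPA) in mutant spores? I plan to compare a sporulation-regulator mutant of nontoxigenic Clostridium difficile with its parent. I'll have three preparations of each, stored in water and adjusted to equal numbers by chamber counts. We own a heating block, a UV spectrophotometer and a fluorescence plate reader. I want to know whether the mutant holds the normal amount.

Best answer: Most people would first worry that the mutant makes fewer spores, but your chamber counts take care of that.

Think instead about using light to quantify one component of an unseparated extract. Anything else that affects the chosen wavelength enters the result, and two kinds of sample needn't contain equal amounts of it. Brain imagers meet this when a running mouse's cortex brightens even with a calcium-insensitive label, possibly because light-absorbing blood is squeezed from overlying vessels.

Your spectrophotometer invites the usual shortcut of boiling spores and reading at 270 nm against buffer. But nucleotides and proteins absorb there too. Such material would inflate your estimate, and you might clear the regulator of any role in DPA accumulation.

In this species, mutants with almost no DPA can out-absorb wild type before boiling and barely change afterward. Give every preparation its own unboiled control. Use paired 1 ml aliquots of about 2 × 10^7 spores, one boiled and one at 37°C for an hour. Pellet them, then record both A270 values and the increase.

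Confirm on the plate reader. Mix 10 µl of each supernatant with 115 µl of Tris-buffered saline, with and without 800 µM terbium chloride, wait 15 minutes, and read at 545 nm with 270 nm excitation. Convert with standards in that buffer, and compare the strains by boiled minus unboiled DPA per spore.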